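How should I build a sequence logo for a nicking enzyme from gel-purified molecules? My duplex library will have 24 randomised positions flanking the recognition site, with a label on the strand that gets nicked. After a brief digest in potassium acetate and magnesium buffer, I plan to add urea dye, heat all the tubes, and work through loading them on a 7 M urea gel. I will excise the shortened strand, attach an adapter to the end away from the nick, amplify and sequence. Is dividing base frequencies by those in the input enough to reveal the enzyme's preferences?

Desalt the digests before they go on the gel. Add EDTA to bind the magnesium, ethanol-precipitate, and take up the DNA in 7 M urea loading buffer without extra salt. With the gel waiting, heat a few tubes at a time at 90 °C for five minutes and load them right away.

When salty samples cool, some uncut guanine-rich strands fold in minutes and then migrate as if shortened, despite the urea. They can overwhelm DNAzyme selections, and your library could contain strands that do the same thing. Your adapter would not distinguish them from nicked molecules, so the logo could show a false preference for guanine. Dividing by the input cannot correct an enrichment that happens in the gel.

Test one digest both ways, beside markers. A weaker product band and stronger full-length band after desalting suggest folding. Sequence the matching slice from an enzyme-free lane too, and check for both fragments with a different label on each side of the nick. Once both are confirmed, build the logo from the desalted samples, normalised to input.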